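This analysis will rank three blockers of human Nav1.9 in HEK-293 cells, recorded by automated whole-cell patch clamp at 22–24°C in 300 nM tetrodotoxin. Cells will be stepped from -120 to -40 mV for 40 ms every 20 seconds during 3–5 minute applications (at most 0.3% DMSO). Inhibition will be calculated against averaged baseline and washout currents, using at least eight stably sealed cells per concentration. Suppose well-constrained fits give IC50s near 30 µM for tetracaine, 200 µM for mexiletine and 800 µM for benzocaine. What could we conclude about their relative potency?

Your readout is inward current at -40 mV, so anything else that carries or reduces that current could affect apparent block. HEK-293 cells can have small endogenous sodium currents, but 300 nM tetrodotoxin suppresses the sensitive channels while sparing Nav1.9, and stable seals limit changing leak. Nav1.9 current can also drift during recording. If a drug did nothing, its current would lie near the trend between baseline and washout, and your averaging would return little inhibition. Nonlinear drift or incomplete washout could shift an estimate, but is unlikely to create well-constrained curves separated fourfold or more.

DMSO could itself alter the current, particularly if the weakest drug needs the most solvent. At 0.3% or less, however, its effect should be small. With a Hill slope near one, erasing even your smallest gap would mean mistaking about 20% inhibition for 50%, far beyond a likely solvent effect. Extra inhibition from solvent in the benzocaine wells would also tend to narrow the separation.

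These drugs bind differently to different channel states, which sets the scope of the comparison. Holding at -120 mV and pulsing briefly every 20 seconds mainly measures tonic block of rested channels, with little accumulation between pulses. Depolarized holding potentials or faster stimulation could change the IC50s and their ratios, but all three drugs face the same protocol here.

You can conclude that the potency order under these conditions is tetracaine, then mexiletine, then benzocaine. Tetracaine is about seven times as potent as mexiletine and 27 times as potent as benzocaine, while mexiletine is about four times as potent as benzocaine. Report these as tonic-block potencies for human Nav1.9 at 22–24°C with the voltage protocol stated.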